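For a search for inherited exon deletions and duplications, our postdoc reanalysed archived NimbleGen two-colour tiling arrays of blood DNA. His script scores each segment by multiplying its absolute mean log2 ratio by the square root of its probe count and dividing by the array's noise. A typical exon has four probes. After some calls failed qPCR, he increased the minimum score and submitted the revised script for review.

This change penalizes the variants you want. Under your formula, sixty probes drifting by 0.35 outscore four probes at a full −1. Restore the lenient score, admit segments down to two probes, and keep those in which at least a third of the probes (two for three-probe segments) approach a whole-copy change. Start with +0.5 for gains and −0.8 for losses. Those provisional values come from Agilent arrays, so test them on short known variants and relax them if your ratios are compressed. Then view every plot, including exons without calls.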